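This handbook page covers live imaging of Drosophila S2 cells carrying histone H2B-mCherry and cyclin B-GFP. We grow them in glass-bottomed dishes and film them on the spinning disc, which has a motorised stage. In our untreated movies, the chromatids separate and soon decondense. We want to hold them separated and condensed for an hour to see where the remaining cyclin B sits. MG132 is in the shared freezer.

1. Add MG132 to 20 µM while the cells are still in metaphase, once you have marked many of them and taken one baseline round. The drug needs roughly 30–60 minutes to act in S2 cells. Adding it at sister separation, which suits human U2OS and RPE1 cells, lets S2 cells exit normally.
2. Note the time, leave the drug in, and visit every position about every five minutes for at least an hour. You cannot predict which cells will separate at the right moment.
3. Keep cells entering anaphase about 30–60 minutes after addition, because they should have lost enough securin to separate while retaining some cyclin B. Expect earlier cells to exit and those still in metaphase afterwards to stay there.
4. Film until at least two hours after dosing, so that late entrants also provide an hour of arrest.
5. Check that chromatids stay condensed, without nuclear reformation, long after untreated cells exit. Look for cyclin B at centrosomes.

The window rests on few cells and the yield is unknown, so check outcomes against onset times in your first session.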